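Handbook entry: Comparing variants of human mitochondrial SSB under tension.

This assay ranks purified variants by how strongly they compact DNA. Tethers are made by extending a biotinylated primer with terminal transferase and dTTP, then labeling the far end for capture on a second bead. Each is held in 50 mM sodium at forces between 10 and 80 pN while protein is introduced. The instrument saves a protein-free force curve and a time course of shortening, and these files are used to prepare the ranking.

1. Identify the substrate from its preparation, because that determines what shortening means. In DNA melted by force, the complement usually stays attached, and a bridging protein can recruit it to carry half the load. This mimics about 0.05 nm/nt of compaction at 80 pN. Terminal transferase uses no template, so these tethers have never had a complement, and the standard subtraction applies.

2. Fit each protein-free curve with the extensible freely jointed chain. Tail lengths vary, so estimate the nucleotide count by dividing the contour length by about 0.565 nm.

3. Subtract the final extension from the starting extension at the same force, and divide by that count. This gives compaction per nucleotide, which can be compared between tethers.

4. Check that each variant has reached a binding plateau and that coverage is comparable. Otherwise, a weak binder could be mistaken for a poor compactor.

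5. Rank the variants at matched forces, giving most weight to the lower ones. High tension suppresses compaction and can hide real differences.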